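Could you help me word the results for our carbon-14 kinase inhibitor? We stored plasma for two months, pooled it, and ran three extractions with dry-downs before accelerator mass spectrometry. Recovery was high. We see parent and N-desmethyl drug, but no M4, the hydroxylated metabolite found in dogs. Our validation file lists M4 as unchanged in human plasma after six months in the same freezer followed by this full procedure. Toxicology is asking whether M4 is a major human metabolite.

You can answer from the profile you have. A missing peak misleads when a fragile hydroxylated metabolite breaks down during preparation into something expected, such as the N-desmethyl drug. The label is still recovered, so nothing looks wrong, and you need LC-MS of fresh, barely processed plasma to find out. Your validation already covers that possibility, since M4 survives this procedure in human plasma after longer storage than your samples had. There is no need to thaw more aliquots.

I would proceed as follows.

1. Locate the M4 fractions from the retention time of its standard, and confirm that they are at background.

2. Express the detection limit for those fractions as a percentage of total radioactivity in the pool.

3. Report M4 as below that limit over the pooled interval, and integrate parent and N-desmethyl drug normally.

4. Compare the limit with the usual threshold of 10% of total drug-related exposure. If your pool represents that exposure and the limit lies well below the threshold, tell toxicology that M4 is not a major circulating human metabolite.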